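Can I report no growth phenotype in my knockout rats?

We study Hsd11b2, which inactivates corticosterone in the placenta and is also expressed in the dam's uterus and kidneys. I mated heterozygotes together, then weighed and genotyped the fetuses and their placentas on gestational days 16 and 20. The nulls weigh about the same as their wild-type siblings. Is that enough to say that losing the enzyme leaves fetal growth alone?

Best answer: Set up wild-type × wild-type matings alongside fresh intercrosses before you conclude that. Use breeders from your own colony, matched for age and parity, and collect both crosses on both days.

Your control fetuses had a heterozygous mother and mutant neighbors. If that changed corticosterone exposure for the whole litter, every fetus could be small while the siblings still matched.

Keep the two sets of wild types apart. Null minus wild-type sibling estimates the effect of fetal genotype. Wild-type sibling minus wild type from wild-type parents estimates the shared effect of the cross. Add the two for the total departure from normal.

Fit each day separately, since effects can reverse, with cross, genotype, sex and litter size as predictors and litter as a random effect. Dams are your replicates between crosses, so use the variance among your existing litters to decide how many to mate.

The evidence for this problem comes from Dio3 in one mouse strain, so your rats may differ. If the two wild-type groups agree within a narrow confidence interval, siblings are adequate controls for weight.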